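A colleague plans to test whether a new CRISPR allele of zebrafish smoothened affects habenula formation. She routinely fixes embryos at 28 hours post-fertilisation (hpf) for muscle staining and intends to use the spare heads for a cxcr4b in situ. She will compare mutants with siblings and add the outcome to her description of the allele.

Most people would start by looking for a patch on each side and calling that normal. However, those early patches, which are probably pineal cells, persist in smo b641 and could do so in her allele. Even her wild types will have no more than a few left-sided cells that are recognisably habenular. She needs a separate collection at 36 hpf, with stage-matched siblings, to judge the lateral habenular domains independently of the pineal. She should write the description after confirming that result with brn3a at 48 hpf.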